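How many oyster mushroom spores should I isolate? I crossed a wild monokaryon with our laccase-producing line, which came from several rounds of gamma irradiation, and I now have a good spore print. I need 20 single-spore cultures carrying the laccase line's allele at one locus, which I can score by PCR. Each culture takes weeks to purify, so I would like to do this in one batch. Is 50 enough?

**Best answer:** Most people would double the target and add a few spares, but that assumes half the survivors carry the allele. Irradiated lines often have translocations and harmful mutations that kill some spores, so linked alleles can become scarce however randomly you pick. First type 50–100 unselected viable progeny from this cross, without screening for laccase, and calculate the carrier fraction, p. Expect to need 20/p cultures on average, and add a margin for chance and losses. Your cross may prove even, but if p is a quarter, 50 cultures give only about 12 carriers.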